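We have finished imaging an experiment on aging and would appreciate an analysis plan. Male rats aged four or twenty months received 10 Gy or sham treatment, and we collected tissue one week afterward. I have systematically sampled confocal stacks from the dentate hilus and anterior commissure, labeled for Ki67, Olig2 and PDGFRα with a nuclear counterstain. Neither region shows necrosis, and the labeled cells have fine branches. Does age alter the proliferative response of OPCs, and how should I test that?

Images like yours capture whichever cells were cycling at fixation. After irradiation, these include both OPCs and microglia, and the lineage markers determine how well you can separate them.

Trouble comes when NG2 is the only lineage marker. Microglia in cycle can carry NG2 labeling while remaining branched in intact tissue, and their numbers climb approximately eightfold in young adult rats a week after 10 Gy. An NG2-based count therefore needs Iba1+ cells removed, even after vessels have been avoided. Your panel identifies OPCs by PDGFRα together with Olig2, which already leaves microglia out. You can analyze the existing stacks in the standard way.

1. Code the files so that the counter knows neither age nor treatment, and apply the same anatomical boundaries throughout.
2. Follow each Ki67+ nucleus through the stack. Count it when that nucleus is Olig2+ and PDGFRα outlines the surrounding cell body. Use consistent counting-frame rules at the edges.
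3. Add up the cells and sampled volume for each region in each rat, then calculate dividing OPCs per cubic millimeter. Animals are your independent replicates.
4. Within each age and region, divide the irradiated mean by the matching sham mean. Present confidence intervals and the underlying densities, because a sparse baseline makes ratios unstable.
5. Test the interaction between age and treatment for each region. A negative binomial model of the counts, with log sampled volume as an offset, asks directly whether the fold response differs with age. A significant effect at only one age would not establish that difference.

You can describe the outcome as OPC proliferation one week after exposure. A single collection time cannot separate a weaker response from a delayed one, and claims about a larger precursor pool or new oligodendrocytes would need additional measurements.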